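An electrophysiologist would naturally assume that a channel mutated to keep its slow gate open has only fast closures left. In the chloride channel mutant Y512A, however, the slow gate keeps closing, and estimates of fast opening come out too low.

Cell biologists make a similar bet when they regard p53, a damage-response protein, as absent from cells carrying its viral inhibitor, large T. Severe DNA damage still induces its target genes, probably by rousing incompletely restrained p53. Both fields have rounded "less" down to "none".

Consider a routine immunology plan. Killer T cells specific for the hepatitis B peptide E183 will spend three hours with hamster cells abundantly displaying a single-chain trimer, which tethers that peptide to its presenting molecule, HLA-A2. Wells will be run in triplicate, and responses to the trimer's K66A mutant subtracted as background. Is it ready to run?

Once again, suppression is being trusted to supply a zero, and anything unsuppressed will be misassigned. K66A is the unreliable gate mutation, while abundant ligand, like severe damage, probably drives a weakened pathway hard enough to matter. The background will read high and the specific response low.

The control needs changing. These T cells tolerate K66A and several other substitutions, and K66A can also depress surface expression, tether notwithstanding. Change valine 152 to glutamate instead. This mutation, V152E, silences both these cells and an unrelated receptor. At high expression matched to wild type, verify that three activation markers, CD107a, IFN-γ and TNF, read the same as with untransfected targets.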